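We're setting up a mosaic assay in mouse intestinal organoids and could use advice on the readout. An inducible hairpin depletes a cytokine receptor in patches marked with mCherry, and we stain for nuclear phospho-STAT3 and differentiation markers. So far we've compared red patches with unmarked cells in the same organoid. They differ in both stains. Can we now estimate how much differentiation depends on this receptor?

You first need an outside reference, because either population could have shifted. The fly wing disc shows why. There, JAK/STAT keeps its own ligand in check, and receptor knockdown makes cells overproduce a signal that only their neighbours can receive. Those neighbours signal above normal and can take on another fate. Whether your organoids have such feedback is an open question.

Begin by growing mosaics with a neutral hairpin in separate wells, with identical induction, staining and imaging. Express red knockdown cells relative to red control cells, and unmarked neighbours relative to unmarked control cells, matching crypt or villus-like position. Do this for both phospho-STAT3 and differentiation.

Then examine the receptor's ligands by in situ hybridization. If their transcripts rise in depleted patches and neighbouring phospho-STAT3 exceeds control levels, your original comparison exaggerates the loss.

In that event, try a receptor that binds ligand but lacks its signalling tail, and verify that it inhibits the patch while leaving neighbours at control levels. If ligand and neighbours are both unchanged, keep your internal comparison.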